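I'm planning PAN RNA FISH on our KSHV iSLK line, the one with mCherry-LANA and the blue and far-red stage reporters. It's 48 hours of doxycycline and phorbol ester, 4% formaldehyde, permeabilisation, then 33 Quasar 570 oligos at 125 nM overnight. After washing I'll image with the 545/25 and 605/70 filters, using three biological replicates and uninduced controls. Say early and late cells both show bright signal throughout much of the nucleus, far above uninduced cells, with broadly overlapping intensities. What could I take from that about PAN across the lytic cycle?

Let's start with what sends light through those filters. Quasar 570 does, but so does mCherry, which can remain fluorescent after formaldehyde fixation. Our image therefore contains PAN probe plus tagged LANA. Uninduced cells only partly account for that, because LANA can increase and redistribute during reactivation.

Could LANA supply most of the signal? We'd need it to go from its latent dots to a bright signal filling much of the nucleus, in early cells as well as late ones, and to rival the probe. PAN is extraordinarily abundant, roughly a hundred thousand or more copies per lytic cell, and each can bind up to 33 dyes. Even with partial hybridisation, we'd estimate around a million fluorophores or more. Each LANA carries just one, excited off its peak by this filter. A severalfold rise in LANA is unlikely to compete, and the broad nuclear pattern is what we'd expect of PAN. An induced coverslip without probe would measure the contribution, which matters mainly if we want to interpret individual foci.

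That abundance raises a second question: could we be flattening a real difference? Clipped pixels would do so, but we can see and avoid those when setting the exposure. Probe access or supply could also compress the brightest signals. That would limit precise comparisons, but it wouldn't make a cell with little PAN look strongly positive.

So we can conclude that PAN is abundant in the nucleus by the early stage and remains abundant in late cells, with no obvious stage difference relative to the variation between cells. We shouldn't claim identical copy numbers or continuing transcription, since PAN is stable and we are comparing accumulated RNA in reporter-defined stages at a single 48-hour time point.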